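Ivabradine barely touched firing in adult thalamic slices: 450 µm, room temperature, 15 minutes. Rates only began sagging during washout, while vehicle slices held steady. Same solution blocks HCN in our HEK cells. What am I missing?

Most likely you stopped before the drug had time to work. Ivabradine has to diffuse through thick tissue and enter cells to block HCN channels from the inside, and room temperature slows this. It also washes out poorly, so a late decline with stable vehicle controls fits a block that was still developing. HEK cells have almost no diffusion barrier.

For the next attempt, I'd change these:

- Apply it for 90 minutes and measure firing in the last five, or preincubate that long, with time-matched vehicle controls. In thick, cool slices, the HCN blocker ZD7288 can need over an hour at 10 µM. Ivabradine may differ, so treat 90 minutes as a starting point.
- For faster block, use 250 to 300 µm slices at 32 to 34 °C, perfused at 2 to 3 mL/min, and establish the baseline at that temperature.
- If you're patching, give repeated hyperpolarizing steps during wash-in, since block is use dependent. Try 1 to 2 seconds from -50 to -100 mV every 10 to 15 seconds.

Track Ih or voltage sag alongside firing, since cells can keep firing through partial block. Ideally, voltage-clamp a few cells at your usual depth, temperature and flow, and set the exposure by when block levels off near completion. If Ih disappears while firing persists, that firing depends little on HCN under your conditions. If Ih remains, exposure is still inadequate, and 10 to 20 µM ZD7288, also given 90 minutes, is a useful comparison. Extend the time before raising the dose, because ivabradine also affects sodium and potassium channels at tens of micromolar.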